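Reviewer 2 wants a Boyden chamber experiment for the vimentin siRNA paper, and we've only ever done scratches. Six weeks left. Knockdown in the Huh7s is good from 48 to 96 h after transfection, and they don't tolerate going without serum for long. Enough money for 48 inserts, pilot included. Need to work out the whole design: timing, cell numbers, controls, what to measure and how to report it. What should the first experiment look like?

Make the first experiment a 12-insert pilot to choose cell number and duration, leaving 36 for three independent repeats. Plan to count the lower wells as well as the membranes throughout. Vimentin knockdown can make cells drop off after crossing, so underside counts alone could hide an effect or make weaker anchoring look like reduced migration. This may not happen in Huh7, but checking costs no inserts.

Use uncoated 6.5 mm, 8 µm inserts, since migration is what your scratches measured. Matrigel is only needed if the reviewer or paper specifies invasion.

For the pilot, use control siRNA cells 48 hours after transfection. Skip starvation, and seed in 200 µL of 1% serum over 600 µL of 10%. Test 40,000 and 80,000 cells at 24 and 40 hours in duplicate, which takes eight inserts and stays within your knockdown window. Use two more for 1% serum on both sides, and two with the underside coated in 10 µg/mL fibronectin, all at 80,000 cells for 24 hours. Choose the shortest condition giving roughly 50 to 150 separate cells per 20x field, well above background. Huh7 cells migrate modestly, so adopt the coating if counts are low, and use 2% serum above if they look unhealthy.

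Each main run then has non-targeting siRNA and two independent vimentin siRNAs, each with three gradient inserts and one without a gradient. If you have only one siRNA, use mock transfection as the third group. Seed equal numbers of viable single cells, plate some alongside in 1% and 10% serum to check growth and survival, and blot the remainder to confirm knockdown.

Lift the inserts gently, fix in 4% paraformaldehyde for 15 minutes, stain with 0.1% crystal violet for 20 minutes, rinse and swab the top. Check for bubbles under the membranes at seeding, as they leave blank patches. Count at least five preset fields per insert, blinded. Pellet the lower medium and count viable floating cells. Fix the floor in 70% ethanol, wash twice gently with PBS and count eight random fields, or the whole floor if sparse. For totals, multiply mean cells per field by surface area (membrane 0.33 cm², floor 1.9 cm²) over field area.

Report underside cells, lower well cells and their sum, as totals and percentage of control. Fewer underside cells with a steady sum suggests weaker anchoring with unchanged crossing. Plot each transfection as one point (n = 3) with mean and SD, alongside representative images, the blot and viability data. Analyze log counts by repeated measures ANOVA with Dunnett's test. Pilot in week one and run repeats in weeks two to four, leaving two weeks for delays and writing.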